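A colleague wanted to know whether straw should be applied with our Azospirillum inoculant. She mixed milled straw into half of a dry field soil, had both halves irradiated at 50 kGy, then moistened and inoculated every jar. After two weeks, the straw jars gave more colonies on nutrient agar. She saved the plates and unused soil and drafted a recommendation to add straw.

The recommendation is premature because straw could have fed organisms that survived irradiation. That dose does not guarantee sterile soil, and clean handling cannot remove residents. Her totals are therefore only upper bounds on Azospirillum. She should moisten both unused soils, incubate them without inoculant and plate repeatedly over two weeks, reading plates for at least seven days. She should also check each saved colony type by strain-specific PCR and compare only confirmed counts. If either control grows, she should autoclave both soils alike, retest them and repeat the experiment.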